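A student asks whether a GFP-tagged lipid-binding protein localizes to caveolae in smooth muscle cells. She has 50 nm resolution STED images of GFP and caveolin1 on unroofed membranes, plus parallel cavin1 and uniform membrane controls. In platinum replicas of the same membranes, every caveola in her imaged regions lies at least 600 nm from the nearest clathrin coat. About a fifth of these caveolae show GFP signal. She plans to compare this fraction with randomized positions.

**Question 1. Does she need another fluorescence channel before proceeding?**

She does not. A third color is needed when caveolae may lie within roughly 100–150 nm of clathrin structures. At that range, protein on a clathrin rim can blur into a caveola, and neither randomization nor a membrane control reveals the error. Her caveolae are all at least 600 nm from clathrin, about twelve times her resolution. Signal from those coats cannot account for the overlap, so her planned analysis is appropriate.

**Question 2. How should she carry out the analysis?**

She should first detect the caveolin1 spots and set a background threshold for GFP. Next, she should mark a spot as positive if it has signal above that threshold within about 75 nm of its center. Occupancy is the number of positive spots divided by the total. She should apply the same scoring to cavin1, which ought to mark the great majority of spots, to confirm that detection works. She can then compare the candidate with the uniform membrane label and with positions randomized inside the same regions, checking consistency across cells. Finally, she should align and average about 100 caveolae and compare the radial profiles of GFP and caveolin1. She should also inspect individual positive spots, because the many empty caveolae will dilute the average.

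**Question 3. What may she conclude if the signal follows caveolae and exceeds the chance and membrane controls?**

She may conclude that the tagged protein localizes to a subset of caveolae in these regions of fixed bottom membranes. Low occupancy does not undermine that reading, since real partners can occupy only a minority. Antibody staining would establish whether the endogenous protein behaves likewise. She should not assign it to the neck or bulb from STED alone, and unlabeled caveolae may still bind it briefly or lose it during unroofing.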